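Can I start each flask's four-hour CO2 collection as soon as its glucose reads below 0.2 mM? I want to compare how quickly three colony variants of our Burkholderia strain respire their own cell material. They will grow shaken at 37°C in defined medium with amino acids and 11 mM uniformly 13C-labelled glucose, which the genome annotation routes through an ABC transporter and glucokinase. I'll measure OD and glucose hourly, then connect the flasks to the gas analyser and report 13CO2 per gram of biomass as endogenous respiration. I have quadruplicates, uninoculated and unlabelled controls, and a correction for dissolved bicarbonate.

Glucose is there to label the cells, but in Burkholderia it can also be oxidised before it enters them. Many strains have a periplasmic route that converts it to gluconate and then 2-ketogluconate, which can accumulate in the medium and be consumed later. Shaking supplies the oxygen for this, and 11 mM glucose provides ample substrate. An annotated ABC transporter and glucokinase show that direct uptake is possible without showing how much carbon takes that route.

The glucose assay would miss both acids, so a flask could read below 0.2 mM while still holding millimolar labelled substrate. The resulting 13CO2 would be counted as respiration of cell material. Colony variants could differ in how much acid they release, creating an apparent difference in endogenous rate that all four replicates would reproduce. Whether your strain does this at 37°C is uncertain, but it would change what the measurement means.

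Acid production would also shift dissolved bicarbonate into the gas, though your correction covers that if it uses each flask's pH. The uninoculated controls cover abiotic release, and the unlabelled ones cover natural 13C, but neither distinguishes labelled carbon inside cells from labelled carbon outside. The amino acids add little 13CO2 themselves, although they can feed the cells and dilute the biomass label, so your figure describes respiration of glucose-derived material. They also make OD a poor guide to when the labelled substrate has gone.

Do not start on the glucose reading alone. First run one culture of each variant and measure glucose, gluconate and 2-ketogluconate in filtered supernatant by HPLC, at the threshold and hourly through the next four hours. If the labelled carbon consumed from these pools is negligible beside the 13CO2 collected, keep your trigger. If it is appreciable, harvest all variants at the threshold, wash them into warm carbon-free medium, and collect from those suspensions instead.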